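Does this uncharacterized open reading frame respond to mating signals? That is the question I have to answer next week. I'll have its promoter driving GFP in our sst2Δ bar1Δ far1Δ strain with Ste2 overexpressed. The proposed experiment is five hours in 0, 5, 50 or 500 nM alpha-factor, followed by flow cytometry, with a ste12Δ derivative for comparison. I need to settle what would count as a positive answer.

Suppose I got a threefold rise that tracked dose and vanished without Ste12. It would be tempting, but a constitutive promoter can do all of that in this strain, where five hours of pheromone lifts GFP per cell as much as fourfold.

So I need PGK1-GFP in the same background, plus cells with no reporter. I'll first run both beside my test strain in triplicate at 0 and 500 nM, recording fluorescence and SSC-A and subtracting the blank for each treatment. A flat PGK1 signal means I can leave the ratios alone.

Otherwise, PGK1 goes in at every dose. My first attempt will be N = fluorescence/SSC-A, cell by cell, followed by N(treated)/N(untreated). That earns my trust only if PGK1 lands near one. My fallback is the gene's raw fold change divided by PGK1's, on the working premise that the two get a comparable lift.

I'll report both raw and corrected numbers. I'll call the gene responsive only if it departs from PGK1, and for a small departure I'll require reporter mRNA to agree.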